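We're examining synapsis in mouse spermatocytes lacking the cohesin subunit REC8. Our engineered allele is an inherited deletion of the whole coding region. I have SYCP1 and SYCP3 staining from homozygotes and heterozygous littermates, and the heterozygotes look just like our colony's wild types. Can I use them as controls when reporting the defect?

Yes, you can. Heterozygotes become questionable controls when one allele's protein is built into a structure and then cleaved or degraded, which can weaken the structure despite the normal copy. Reports on that are mixed, so compare induced and uninduced heterozygotes if you ever adopt such a system.

Your deletion makes no protein. These littermates assemble their chromosome axes with wild-type REC8, and nothing you do destroys it afterward. Score matched stages blind to genotype and compare homozygotes with heterozygotes, treating each mouse as a replicate.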